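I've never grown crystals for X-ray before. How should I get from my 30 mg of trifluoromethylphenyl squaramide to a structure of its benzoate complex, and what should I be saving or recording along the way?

I would mix the squaramide with tetrabutylammonium benzoate and grow crystals by vapour diffusion, using about 3 mg per trial.

1. Record proton and fluorine NMR spectra to check purity. Reserve 10 mg, leaving enough for about six trials.
2. Combine each portion with two equivalents of benzoate, weighed quickly because it is hygroscopic. Avoid generating it with hydroxide in the same vial, which can deprotonate the squaramide.
3. Dissolve in 0.3 to 0.5 mL of solvent, warming gently. The benzoate often draws a poorly soluble squaramide into solution. Filter through a cotton plug into a small vial.
4. Stand this, open, inside a capped jar holding 3 mL of antisolvent. Try acetonitrile with diethyl ether, acetone with ether, and chloroform with pentane, each at two concentrations.
5. Leave them undisturbed for one to two weeks. Look for clear crystals with sharp edges, around 0.1 to 0.3 mm, that go uniformly dark when rotated between crossed polarisers.
6. Take the whole vial to your crystallographer. Keep the crystals in their liquid, since drying can ruin them. Supply the expected formula and every solvent used, and ask for collection near 100 K, as CF3 groups and butyl chains are often disordered.
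7. Ask for an early structure solution to confirm that benzoate is present, and for the NH hydrogens to be located in the final data.

If you get powder, halve the concentration. If you get oil, slow the diffusion or try the tetraethylammonium salt. If free squaramide crystallises, increase to five equivalents. Keep DMSO as a last resort because it competes for the NH groups.

For each vial, record masses, solvents, temperature, dates and outcome, and photograph any crystals. Save failed trials for recovery, and spare crystals for seeding and NMR. Archive the raw diffraction images, the hkl and res files, the final CIF and the checkCIF report, along with the crystal's size, colour and shape, which you will need for publication.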